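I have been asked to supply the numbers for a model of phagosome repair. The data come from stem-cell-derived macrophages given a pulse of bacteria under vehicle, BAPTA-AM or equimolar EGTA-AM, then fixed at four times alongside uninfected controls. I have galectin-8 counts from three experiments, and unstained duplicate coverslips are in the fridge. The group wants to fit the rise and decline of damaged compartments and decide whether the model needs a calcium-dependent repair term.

Before fitting anything, I need a count that means the same thing in every arm. Galectin-8 recruitment can require fast, local Ca²⁺ leakage, which BAPTA-AM buffers. A flat curve could make the model infer almost no injury in badly damaged cells. Background subtraction would not restore the missing signal.

I will stain the duplicates for galectin-3, which is still recruited under chelation, together with galectin-8 and an organelle marker. After checking that the vehicle response is clear and unsaturated, I will segment each channel independently. For each time, arm and experiment, my input will be mean galectin-3-positive compartments per cell in infected cultures minus the matching uninfected mean.

Galectin-8 gets its own curve, as the fraction of galectin-3-positive compartments carrying it. Loss with BAPTA-AM but not the slower EGTA-AM would fit a local calcium requirement, although off-target effects remain possible.

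My input will mainly describe extensive damage, and extra galectin-3 could mean more injury or poorer repair. I will tell the group that these counts alone cannot establish a repair term, and request preloaded dextran measurements to cover small lesions.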